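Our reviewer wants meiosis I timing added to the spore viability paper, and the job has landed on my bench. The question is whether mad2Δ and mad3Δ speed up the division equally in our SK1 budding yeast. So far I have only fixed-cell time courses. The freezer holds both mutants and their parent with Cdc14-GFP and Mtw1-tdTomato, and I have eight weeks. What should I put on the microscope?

Those freezer strains would give me an unfair comparison. Cdc14 release follows kinetochore splitting in mad3Δ but often comes first in mad2Δ, as in mad1Δ, making mad2Δ look too fast. I'll build all three with Rec8-GFP in place of the Cdc14 tag and call anaphase I when most Rec8 abruptly disappears and stays gone.

I also expect mad2Δ to lag between prophase exit and metaphase, which could mask its shorter metaphase. I'll therefore start timing at kinetochore reclustering and give the reviewer separate durations before and after splitting.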